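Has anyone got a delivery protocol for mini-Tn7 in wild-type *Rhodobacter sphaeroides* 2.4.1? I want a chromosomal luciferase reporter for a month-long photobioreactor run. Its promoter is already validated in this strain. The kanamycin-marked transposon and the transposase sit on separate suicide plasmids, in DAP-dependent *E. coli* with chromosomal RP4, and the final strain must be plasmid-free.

Best answer: The familiar trap is an *E. coli* promoter that stays silent, but yours is validated. Look instead at how the reporter gets there, which is by two separate arrivals that the cell cannot maintain. A system like that can contain everything it theoretically needs and still be too inefficient in a particular host. With your two plasmids, the natural choice is triparental mating, and in wild-type *R. sphaeroides* that can yield no colonies, leaving you troubleshooting perfectly good DNA.

Use four strains from the outset. The fourth is a conjugal helper, such as a DAP auxotroph carrying pEVS104. Yes, your donors already have transfer genes. The helper recovers integrants anyway, and no one has established how.

Wash the cultures and set them to OD600 3. As a starting point, combine 1 mL recipient with 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet at 4,000 × g, spot on antibiotic-free DAP agar, and try both four hours and overnight at 30°C. Resuspend in 1 mL, then plate dilutions and the concentrated remainder on Sistrom's with kanamycin and no DAP. Expect few colonies, so run several matings.

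As another route that substantially improves on triparental mating, first give the recipient a pBBR1 plasmid constitutively expressing tnsABCD, and keep it under selection until you mate in the transposon. You can still finish plasmid-free. After a day without selection, about a third of cells have lost it, so patch twenty colonies and keep one that lacks its marker.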